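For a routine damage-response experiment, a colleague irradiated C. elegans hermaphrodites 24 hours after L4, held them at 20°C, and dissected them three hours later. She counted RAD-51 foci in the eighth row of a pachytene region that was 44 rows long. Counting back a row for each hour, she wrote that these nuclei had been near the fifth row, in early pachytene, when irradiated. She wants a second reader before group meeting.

Her assignment is sound. The thing to check in any such estimate is which part of the gonad the nuclei crossed. Counting back one row for each hour overstates travel by about half in mid-to-late pachytene, because nuclei there advance only about 0.6 to 0.8 rows hourly. Paths through the final 20 rows need a separate rate for each region.

The eighth row of 44 is 36 rows from the end, and these nuclei came from farther away still. They spent all three hours in early prophase, where the customary conversion works well enough.

Her calculation is simply the scoring row minus the distance traveled, or 8 − (3 × 1) = 5. Substituting the early-prophase estimate of 1.2 rows per hour moves the answer by less than one row and leaves the stage unchanged.

She can present the nuclei as having been in early pachytene at irradiation, state that the starting row is approximate, and compare their focus counts with the same position in unirradiated animals of the same age.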